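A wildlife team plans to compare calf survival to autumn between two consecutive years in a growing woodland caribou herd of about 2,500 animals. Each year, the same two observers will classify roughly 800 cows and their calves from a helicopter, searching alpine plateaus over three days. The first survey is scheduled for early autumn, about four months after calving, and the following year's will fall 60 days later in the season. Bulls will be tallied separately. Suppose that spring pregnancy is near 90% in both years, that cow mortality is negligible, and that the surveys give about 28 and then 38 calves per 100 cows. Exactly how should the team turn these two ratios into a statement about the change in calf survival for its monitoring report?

My first thought is to divide by pregnancy: 28/90 is about 0.31 and 38/90 about 0.42, suggesting better survival. Similar pregnancy and negligible cow mortality remove two rival explanations, and keeping the observers limits a third.

Could it be sampling noise? Treating cows as independent, I get a standard error for the difference of √(0.28 × 0.72/800 + 0.38 × 0.62/800), about 0.023, against a gap of 0.38 − 0.28 = 0.10. Grouping would widen that, but chance alone seems unlikely.

The second cohort has had 60 more days in which to die, so I am tempted to call the improvement a minimum. But that holds only if both flights sample cows with and without calves in the same way. The first falls around the rut, when caribou gather and mix on open plateaus. Two months later those groups have broken up, and snow and forage may have shifted many animals into forest. If mothers and calfless cows differ in their use of the plateaus, the ratio could rise with no change in survival. Larger calves and young bulls resembling cows could also alter classification errors.

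I don't know that such bias will occur, or its direction, but nothing here excludes it. Counting 800 cows gives precision about the visible animals, and the same observers could classify them perfectly while missing a different part of the herd. A mortality adjustment would not repair that.

Since the surveys are still being planned, I would move the second to the same early-autumn window as the first, then compare the ratios as an index of survival, with intervals from resampling groups. If the dates cannot move, I would write: "We observed 28 and 38 calves per 100 cows. Because the second survey was 60 days later in the season, a change in survival cannot be separated from seasonal changes in the animals sampled." Survival may well have improved, but I am confident these two ratios establish neither the gain nor a lower bound on it.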